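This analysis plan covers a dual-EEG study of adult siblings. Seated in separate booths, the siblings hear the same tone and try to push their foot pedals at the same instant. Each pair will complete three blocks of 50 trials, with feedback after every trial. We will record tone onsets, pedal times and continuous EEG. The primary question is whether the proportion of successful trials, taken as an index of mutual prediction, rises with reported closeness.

The task software will narrow the winning margin smoothly for fast responses. Each response time (RT), in seconds from tone onset, becomes A = (exp(RT) − 1)/2.5 if below 1.6 s and remains A = RT otherwise. Success requires |RT1 − RT2| < (A1 + A2)/8. The gap stays untransformed, since compressing it would undo the penalty.

We reject the customary (RT1 + RT2)/8 margin because quick reactions to one tone land close together even when neither sibling predicts the other. For pedal times near 0.35 s, our rule reduces the allowance from about 88 to 42 ms.

Siblings will be asked to consider their pace before each trial and told that fast responses make success harder. Neither the equation nor its breakpoint will be disclosed. Trials will include 5 s for planning and a 6 s timeout, with early or absent presses penalized.

Evidence for this adjustment is limited and differs across laboratories. We will therefore pilot instructed racing against instructed coordination, tightening the fast margins if racing does equally well. Because slow responses retain generous margins, we will also report RT distributions, raw gaps and scores for artificially paired strangers.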